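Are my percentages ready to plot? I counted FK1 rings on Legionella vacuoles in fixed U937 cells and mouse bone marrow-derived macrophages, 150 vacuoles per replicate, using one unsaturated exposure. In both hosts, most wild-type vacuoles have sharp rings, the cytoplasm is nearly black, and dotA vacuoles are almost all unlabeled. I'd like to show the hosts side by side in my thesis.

Yes, plot them. Ring counts can run falsely low when FK1 stains the cytosol brightly enough to hide the wild-type signal, and that calls for staining vacuoles from a postnuclear supernatant. Labs report mixed experiences of this in U937, but your cytoplasm is dark in both hosts and your controls separate clearly, so isolation is unnecessary.

Intact-cell scoring normally works in these cells, giving around 55–80% positive. Show each replicate's percentage with dotA alongside, and glance at the cytosol and controls again with each new staining batch.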